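A label judged specific from a narrow survey can select other cells elsewhere. NG2 staining, used to count precursors of the brain's myelin-making cells, also catches dividing microglia, its resident immune cells. Irradiation makes more microglia divide, exaggerating the precursor response.

Likewise, rare fluorescent cells sorted from whole zebrafish larvae can come with pancreatic cells, possibly through natural fluorescence or weak reporter activity. Digestive enzymes then top the list of supposed markers. In both cases, the target inherits an intruder's properties.

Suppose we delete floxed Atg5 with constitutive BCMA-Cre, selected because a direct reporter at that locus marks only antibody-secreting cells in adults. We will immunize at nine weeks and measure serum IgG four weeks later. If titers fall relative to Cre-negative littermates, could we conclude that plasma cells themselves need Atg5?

Specificity was surveyed at one age, but Cre can act at any age, drawing unsurveyed cells into the result. Here helper T cells or stroma could be the microglia, their defects attributed to plasma cells.

The conclusion would be unsafe. BCMA-Cre labels the whole body, probably because Tnfrsf17 (BCMA) is transiently transcribed in 4- to 8-cell embryos, which adult reporter fluorescence cannot show. Floxed alleles may recombine less readily, so proceed as follows.

1. For any driver, inspect each stage separately from oocyte through early post-implantation.
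2. Compare blood and non-lymphoid tissue in the first reporter litter with Cre-negative littermates.
3. Assay target deletion in T cells and liver.
4. If it is widespread, validate adult-induced CreERT2, including uninduced controls.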